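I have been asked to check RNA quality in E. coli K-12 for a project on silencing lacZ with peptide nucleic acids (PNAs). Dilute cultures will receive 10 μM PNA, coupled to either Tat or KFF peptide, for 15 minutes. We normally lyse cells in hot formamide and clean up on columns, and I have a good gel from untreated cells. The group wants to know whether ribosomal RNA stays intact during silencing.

My good gel only vouches for untreated cells. After Tat-PNA exposure, hot formamide can leave 23S and 16S running at the wrong apparent size, even after a column. I could mistake that for damage. Free Tat or a KFF conjugate can look normal, so I need to test each intact conjugate. The artifact is known from Salmonella, and I cannot assume E. coli behaves alike.

I will set up untreated, targeting, scrambled and free peptide cultures for both carriers, stop them with RNAprotect Bacteria, and pellet each in two halves. One half gets formamide. The other gets 0.5 mg/mL lysozyme in TE, pH 8.0, for 5 minutes at room temperature, then 3.5 volumes of RLT and ethanol to 60%. Both go through miRNeasy columns, so only lysis differs.

Then I will compare 80 ng per lane on a 6% polyacrylamide, 7 M urea gel. If targeting and scrambled bands both shift with formamide but match untreated bands with lysozyme, I will blame extraction and adopt lysozyme throughout.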